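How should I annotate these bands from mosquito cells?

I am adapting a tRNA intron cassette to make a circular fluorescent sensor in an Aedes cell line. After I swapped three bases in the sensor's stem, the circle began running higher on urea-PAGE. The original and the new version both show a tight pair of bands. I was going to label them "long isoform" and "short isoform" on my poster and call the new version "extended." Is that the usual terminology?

Those labels all assume length differences. Circles can remain structured in urea, so swapped bases can slow yours with splicing unchanged, and both bands may share one junction. Write "upper," "lower" and "slower, cause unknown."

To find out, cut out each band, do RT-PCR with outward-facing primers, and align the sequenced junctions to the matching precursor. Mention different cleavage only if the boundaries changed. Otherwise, folding or base modification is your best working explanation. Neither has been demonstrated, and evidence across species is thin, which makes sequencing your own construct necessary.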